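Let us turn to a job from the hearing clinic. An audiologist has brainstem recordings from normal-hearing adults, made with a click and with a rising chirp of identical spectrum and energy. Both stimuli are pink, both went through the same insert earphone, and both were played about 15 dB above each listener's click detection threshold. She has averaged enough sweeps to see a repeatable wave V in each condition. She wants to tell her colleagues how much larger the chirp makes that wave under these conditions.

The usual approach is to compare the two broadband amplitudes and credit the gain to better synchrony across the cochlea. Its flaw is that, with loud sounds, the total can conceal a loss. Around 90 dB peak-equivalent SPL, low frequencies also drive the base. A chirp separates that drive from the base's own frequencies, which probably explains why basal responses shrink, especially with pink spectra. At such levels, you would use highpass masking to examine both stimuli band by band.

But look at her level. Fifteen decibels above threshold, excitation spreads little, and the low frequencies are too weak to drive the base appreciably. The chirp has essentially no off-frequency response there to pull apart, so she needs no masking series.

She can go ahead as usual. She measures wave V from peak to following trough for both stimuli, calculates 100 × (chirp − click)/click for each listener, and reports the mean with a confidence interval. Reading a gain as improved synchrony is reasonable, and she should state the level to which it applies.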